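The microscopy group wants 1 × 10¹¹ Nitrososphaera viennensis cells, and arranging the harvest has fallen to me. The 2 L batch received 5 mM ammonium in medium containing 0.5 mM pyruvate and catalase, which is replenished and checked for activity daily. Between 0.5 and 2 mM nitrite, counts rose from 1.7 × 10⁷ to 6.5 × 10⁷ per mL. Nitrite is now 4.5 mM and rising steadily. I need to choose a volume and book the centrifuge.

Before converting nitrite to cells, I should ask whether the two could have parted company. That happens when this archaeon relies on pyruvate to remove its peroxide and the pyruvate runs out. Growth can then stop while oxidation continues, which is why such cultures get at least half as much pyruvate as ammonium.

This batch, however, has had active catalase throughout. The enzyme breaks down peroxide regardless of how much pyruvate is left, and the cells get their carbon by fixing CO2. The low pyruvate concentration gives me no reason to change the medium or discount the estimate. The ordinary calculation will do.

1. I get the yield by dividing the increase in cells by the increase in nitrite. That is 4.8 × 10⁷ ÷ 1.5, or 3.2 × 10⁷ cells/mL per mM, which is within the usual batch range. Using differences removes whatever came in with the inoculum.

2. I project forward from the last count. Another 2.5 mM nitrite corresponds to 8 × 10⁷ more cells per mL, so the present density should be about 1.45 × 10⁸ per mL.

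3. I divide the request by that density. For 1 × 10¹¹ cells, I would need about 690 mL if I recovered every cell.

4. I allow for handling losses, since small cells are easily poured off with the supernatant. Taking 70% recovery as a planning assumption, 690 ÷ 0.7 comes to just under 1 L.

5. I mix the culture, withdraw that volume and pellet it. As with any handover, I will count the resuspended cells so that the label says what is actually in the tube.

I will book the centrifuge for 1 L this afternoon, while the culture still has ammonium left. The other litre can stay in the incubator in case my recovery is poorer than I assumed.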